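How far can an identification rule travel?

Chromatin researchers assign proteins to promoters or enhancers according to which of two histone marks pulls down more of them. This works for active promoters. Around repressed ones, both marks are scarce, and some Polycomb silencing proteins tip narrowly into the enhancer category, where they don't belong.

Worm anatomists recognise three sensory neurons in Caenorhabditis elegans by dye uptake. A related species shows a similar trio, but one neuron appears to have gained uptake and another lost it. Copying the names probably misidentifies all three, so axon routes are needed as independent evidence.

In both cases, a rule carried into new territory collects new members.

**Worked case**

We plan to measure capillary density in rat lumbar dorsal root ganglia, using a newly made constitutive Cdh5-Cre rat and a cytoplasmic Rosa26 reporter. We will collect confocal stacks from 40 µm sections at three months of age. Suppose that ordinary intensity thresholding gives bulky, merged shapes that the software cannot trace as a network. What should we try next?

Here, too, a single identifier defines the objects in a setting where its exclusivity is untested. If other cells qualify, better image processing will only measure the mixture more precisely. The reporter is our dye, and the threshold is our classification rule. Fluorescent neurons would be scored as vessels, inflating density.

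There is a particular reason to suspect them. In mice, constitutive Cdh5-Cre (JAX 033055) recombines in nearly all dorsal root and nodose neurons, probably because the promoter is briefly active in their embryonic lineage. It spares sympathetic stellate neurons, and Tie2-Cre offers a comparison that spares dorsal root ganglion neurons. Whether the rat behaves similarly is unknown.

Stain sections from several untreated rats for NeuN and an endothelial marker, with reporter-negative littermates as autofluorescence controls. Round, NeuN-positive cell bodies carrying reporter would confirm the suspicion. Measure density from tubular structures bearing the endothelial stain.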